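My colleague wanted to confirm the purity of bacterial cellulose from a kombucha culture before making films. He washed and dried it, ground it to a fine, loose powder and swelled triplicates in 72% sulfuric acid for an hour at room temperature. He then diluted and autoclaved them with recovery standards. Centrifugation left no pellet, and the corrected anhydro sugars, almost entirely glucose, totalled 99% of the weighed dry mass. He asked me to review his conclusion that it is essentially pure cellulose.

The conclusion stands. An hour's swell can underestimate glucan when coarse, agglomerated microcrystalline cellulose resists the acid, leaving residue and a gap in the mass balance. That is when ball-milling and four hours at room temperature are worth trying. His material was a fine, loose powder, it dissolved completely, and its sugars account for virtually everything he weighed. Because that total was calculated from dry mass, it is a real measure of completeness. He should report the composition as it is, keep his one-hour procedure and start on the films.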